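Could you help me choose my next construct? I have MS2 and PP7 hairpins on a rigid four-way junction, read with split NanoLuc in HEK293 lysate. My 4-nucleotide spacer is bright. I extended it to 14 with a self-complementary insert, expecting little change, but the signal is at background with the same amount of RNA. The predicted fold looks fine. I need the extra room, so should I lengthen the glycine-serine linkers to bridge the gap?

Try a spacer of 22 to 24 nucleotides first. Your insert forms both helical strands, so calculate rotation as added nucleotides ÷ 2 × 33 degrees. Ten extra nucleotides make about 165 degrees, turning the reporter halves apart, and longer linkers are unlikely to rescue that. Adding 18 to 20 brings them nearly full circle, where distance should cost only part of the light.

Confirm the pair counts in your folds, then screen total lengths from 4 to 26 at matched RNA amounts. Evidence beyond one scaffold family is lacking, so a rebound is your check.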